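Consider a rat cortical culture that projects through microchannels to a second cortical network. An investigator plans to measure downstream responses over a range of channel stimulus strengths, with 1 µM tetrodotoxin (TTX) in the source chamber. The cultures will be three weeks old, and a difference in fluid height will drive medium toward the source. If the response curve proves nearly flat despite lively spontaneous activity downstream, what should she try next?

The design relies on flow to separate a blocker from something equally sensitive that has to keep working. Flow through an obstructed passage may differ from the calculated value, so such protection is uncertain. Should the blocker get through, the experiment measures the failure of its own stimulus.

Here the passages are crowded with the axons she needs to excite. In mouse hippocampal devices, upstream TTX removes most evoked downstream responses while sparing spontaneous firing, probably by reaching the stimulated segments. For rat cortex in another device this is a suspicion, but it would make a strong projection appear weak across the curve.

The next step is to quiet the source through its excitatory synapses, so that drug entering the channels leaves conduction intact. Using a fresh device, she should record a drug-free curve, then apply CPP and CNQX upstream, starting at 50 µM each. The downstream level should stand about 2 mm higher. After 20 minutes she repeats the curve, recording both chambers. Cortical bursts depend largely on glutamate, so upstream responses should disappear while downstream ones remain. If adding upstream TTX at the end then flattens the curve, the silencer was responsible, and she should use CPP and CNQX thereafter.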